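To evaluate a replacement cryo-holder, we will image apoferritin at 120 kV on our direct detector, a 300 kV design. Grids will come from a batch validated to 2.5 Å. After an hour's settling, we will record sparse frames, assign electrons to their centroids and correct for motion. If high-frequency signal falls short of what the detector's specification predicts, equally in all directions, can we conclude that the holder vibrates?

A poor specimen is the obvious alternative, but the validated batch excludes it.

Blur can also arise whenever positions are calculated from uneven smears of signal. Weak outlying parts bias each estimate in a different direction, and the sum looks as though the object had shaken.

Here the smears are large electron events, much commoner at 120 kV than at the design voltage. A backscatter tail probably pulls their centroids off the entry points, so a sound holder could fail this test. Their brightest pixels give clearly better maps, and evenly weighted footprints give the best. Since chromatic aberration also weakens fine detail, I suggest these changes.

1. Record matching data with a trusted holder, and keep both sets of raw frames.
2. Gain-correct, threshold and group connected pixels into events.
3. Reconstruct each event size with equal counts and identical particles and alignments. Set the cutoff where half-map correlation worsens sharply, starting from five pixels.
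4. Keep centroids below the cutoff. For all other events, add 1/N to each of their N pixels.
5. Compare the holders only after reprocessing both recounted sets from motion correction onward.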